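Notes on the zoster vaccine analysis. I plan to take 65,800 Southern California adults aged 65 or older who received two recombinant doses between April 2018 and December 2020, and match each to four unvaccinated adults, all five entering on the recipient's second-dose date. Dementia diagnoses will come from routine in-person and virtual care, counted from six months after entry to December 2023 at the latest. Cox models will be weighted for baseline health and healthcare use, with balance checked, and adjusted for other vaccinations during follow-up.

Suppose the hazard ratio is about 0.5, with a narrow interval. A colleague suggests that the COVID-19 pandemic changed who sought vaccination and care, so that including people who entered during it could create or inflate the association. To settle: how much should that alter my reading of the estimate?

Let's start with what a Cox comparison relies on. It suits events like death, which are recorded promptly and equally in both groups. A dementia diagnosis needs a clinical encounter, and encounters were disrupted in 2020. But each recipient and their four matches enter on the same date in the same region, so they meet the same disruption at the same point in follow-up. If diagnoses fall by a third in both groups, our ratio doesn't move.

So we need something that affects the groups differently. If recipients kept in better contact with care, we would find more of their dementia, which would shrink the apparent protection. Virtual visits and follow-up through 2023 also give delayed diagnoses time to appear.

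Could people vaccinated during the pandemic have been unusually robust? Possibly, so let's size it. Only about ten of our 33 entry months fall in the pandemic, and those entrants have the shortest follow-up. Suppose they supply roughly a third of the information. If earlier entrants showed no association, the later ones would need a ratio near 0.13 to pull the total to 0.5. Even starting from 0.6, they would need about 0.35. That is a lot of extra selection to survive weighting for health and healthcare use.

The more durable concern applies in any year: people with early, unrecorded cognitive decline are less likely to complete two doses. That could inflate the association appreciably, and dropping pandemic entrants wouldn't cure it.

We should therefore change our reading very little on account of the pandemic. Restricting to entry before March 2020 is an easy way to answer your colleague, and we should expect a ratio still near 0.5 with a somewhat wider interval. It remains an association, and a comparison with recipients of another vaccine would tell us more about how much is causal.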